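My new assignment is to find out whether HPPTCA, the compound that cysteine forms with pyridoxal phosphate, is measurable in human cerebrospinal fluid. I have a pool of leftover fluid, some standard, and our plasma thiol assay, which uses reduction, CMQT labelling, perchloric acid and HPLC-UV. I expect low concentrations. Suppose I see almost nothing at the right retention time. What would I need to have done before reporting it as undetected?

Above all, I would need to have let the peak form. In human plasma, it goes on growing for around five hours at room temperature after the acid is added, then stays put for at least two days. My instinct to rush a fragile analyte onto the column could give me a false negative. A good cysteine peak wouldn't reassure me, because cysteine changes very little while HPPTCA is rising.

So I'll reduce, give CMQT its five minutes at pH 7.4, acidify, and set a five-hour timer with the tubes on the bench. Calibrators get identical treatment, and centrifugation comes last. Letting the untreated fluid stand wouldn't count, since the label has to be there.

Cerebrospinal fluid is a different matrix, and I can't assume it follows the plasma time course. I'll spike part of the pool and look at portions after five hours and again later to see whether the signal has levelled off. I'll judge detectability from unspiked fluid held until that plateau.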